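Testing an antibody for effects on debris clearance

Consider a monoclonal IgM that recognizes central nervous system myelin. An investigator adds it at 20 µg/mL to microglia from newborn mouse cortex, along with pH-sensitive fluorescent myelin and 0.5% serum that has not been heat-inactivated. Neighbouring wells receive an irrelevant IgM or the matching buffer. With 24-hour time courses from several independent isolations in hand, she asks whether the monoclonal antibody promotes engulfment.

An irrelevant IgM is not necessarily inert, and it can hold day-long myelin uptake below the basal level. Writing T, C and V for the test, control IgM and vehicle signals gives T/C = (T/V)/(C/V). A control that removed a third of uptake would thus make an inactive antibody appear 1.5-fold better. Primary microglia deserve particular care, as they may combine modest stimulation with marked suppression.

The investigator should take the background-subtracted area under each curve and form all three ratios within each isolation. She should then calculate confidence intervals on the log ratios across at least three isolations, convert back and report them all.

Increased engulfment requires a T/V interval above 1. Specificity additionally requires a T/C interval above 1. When only T/C qualifies, stimulation remains unproven, and C/V reveals whether a depressed control accounts for the difference.

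Support for this suppression rests on a single control product in a single laboratory, so no standard correction exists. If her control differs from buffer, she should test a second nonbinding IgM.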